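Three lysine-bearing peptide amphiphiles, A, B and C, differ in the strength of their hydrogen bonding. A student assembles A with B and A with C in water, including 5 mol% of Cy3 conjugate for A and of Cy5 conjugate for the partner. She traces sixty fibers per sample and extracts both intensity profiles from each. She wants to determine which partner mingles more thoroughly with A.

Each profile records where dye conjugates sit, and conjugates may pack differently from their parents. Write the mean zero-shift normalized cross-correlation as R = M + b, where M reflects unlabeled mixing and b is the label contribution. Then

R(AB) − R(AC) = M(AB) − M(AC) + b(AB) − b(AC).

Cancellation requires equal biases, which identical dyes on different monomers do not guarantee. Tracing more fibers leaves both terms intact.

No established rule predicts b, so prepare each pair with the colors exchanged too. Means and distributions can both move, even at this loading with dyes distant from the β-sheet. A shift rivaling the gap between pairs, or a reversed order, disqualifies the image ranking. Averaging merely gives M + (b₁ + b₂)/2.

Eliminating b requires unlabeled fibers, titrated to their circular dichroism plateau near 220 nm. Independent components should give θ = xθA + (1 − x)θpartner at fixed total concentration, with x the fraction of A. Departures beyond replicate error therefore suggest mixing. Shared surroundings should also bring the monomers' hydrogen/deuterium exchange kinetics together, so follow each by mass spectrometry. Rank qualitatively where these measurements agree.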